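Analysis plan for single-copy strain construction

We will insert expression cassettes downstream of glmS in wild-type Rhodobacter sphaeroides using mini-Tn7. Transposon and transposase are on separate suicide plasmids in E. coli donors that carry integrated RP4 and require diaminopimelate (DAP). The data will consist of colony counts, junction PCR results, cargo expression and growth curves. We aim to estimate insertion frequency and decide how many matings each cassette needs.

**Design.** Mating the recipient with the two donors alone can yield no colonies, leaving neither strains nor a usable estimate. We will therefore include a DAP-requiring pEVS104 helper strain from the outset. It improves recovery even with RP4 donors, by an unknown mechanism. In parallel, we will build a recipient that constitutively expresses tnsABCD from a replicating pBBR1 plasmid. This substantially improves recovery, probably because transient expression is limiting.

**Procedure.**

1. We will adjust washed cultures to OD600 3 and mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
2. Mixtures will be pelleted at 4,000 × g and spotted on antibiotic-free DAP agar at 30°C. These conditions are starting points, so we will try both four hours and overnight.
3. Each spot will be resuspended in 1 mL. Dilutions and the concentrated remainder will go on selective Sistrom's medium without DAP. Recipients will be counted without antibiotic or DAP.
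4. The pre-expressing recipient will be grown under plasmid selection, such as 25 µg/mL spectinomycin, before the transposon is mated in. Its integrants will be grown unselected for 24 hours, and twenty colonies patched for plasmid loss. Roughly a third should be cured.

**Calculation.** Frequency equals resistant CFU divided by total recipient CFU, both corrected for dilution and plated volume. Expected colonies equal frequency times recipients plated, which will set the number of matings. Until then, we will assume low yields and run several. Zero counts will be reported as below detection.

**Verification.** We will confirm junctions by PCR and measure expression, avoiding the reportedly inactive E. coli lac promoter. Integrants may grow slightly worse in minimal medium, so we will compare them with the parent in our experimental medium.

**Limits.** Evidence for both changes is limited. Matched matings without them will show their benefit in our hands.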